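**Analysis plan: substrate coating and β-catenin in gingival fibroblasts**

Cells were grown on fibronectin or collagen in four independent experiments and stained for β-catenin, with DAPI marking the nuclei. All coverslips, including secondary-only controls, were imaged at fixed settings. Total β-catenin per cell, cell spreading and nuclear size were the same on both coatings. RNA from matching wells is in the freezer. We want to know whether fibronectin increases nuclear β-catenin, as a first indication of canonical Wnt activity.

We will compare background-subtracted mean nuclear intensity between coatings, paired by experiment. That measure misleads when a treatment raises β-catenin across the whole cell, as TGFβ can, and a nuclear:cytoplasmic ratio is then needed. Here abundance and cell geometry are unchanged, so brighter nuclei would reflect redistribution, and the ordinary comparison answers our question.

Each experiment will contribute one average per coating, and we will report the difference with its confidence interval. Because reports vary on how well staining tracks transcription, we will check AXIN2 in the stored RNA before claiming activation.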